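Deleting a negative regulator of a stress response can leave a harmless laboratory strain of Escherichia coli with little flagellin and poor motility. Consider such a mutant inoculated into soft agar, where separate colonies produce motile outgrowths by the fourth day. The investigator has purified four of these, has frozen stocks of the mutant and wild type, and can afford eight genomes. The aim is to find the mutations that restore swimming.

Reserve two genomes for wild type that has undergone the same selection. Grow independent wild-type colonies for four days under identical conditions, ideally beside the mutant, and purify their edges even if they appear unchanged. Use the other six genomes for the four escapers and both unselected parents.

This allocation matters because a few days in soft agar can select faster spreaders even from motile cells. A motor gene could therefore be mutated in every escaper without explaining the return of flagellin. Frozen wild type cannot expose this.

List each isolate's differences from its parent, including large deletions. Classify genes altered in both backgrounds as probable assay adaptations, whether or not the substitutions match. Group the rest by operon and pathway. With an overactive stress response, expect damage to its activators, possibly a different one in each escaper. Resolve an ambiguous recurrent gene by sequencing it in additional wild-type edge isolates.

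The approach rests on little direct evidence, so verify its candidates. Measure flagellin, reconstruct the suppressor and adaptation separately and together in the unselected mutant, introduce the adaptation into wild type, and score spreading early.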